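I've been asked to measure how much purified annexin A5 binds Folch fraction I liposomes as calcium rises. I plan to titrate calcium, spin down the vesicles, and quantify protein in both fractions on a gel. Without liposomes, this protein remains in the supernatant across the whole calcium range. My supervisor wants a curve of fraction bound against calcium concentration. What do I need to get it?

I'll spin each mixture and calculate pellet/(pellet + supernatant) from equally loaded fractions, subtracting the lipid-free background. That reading would fail for a protein that sediments alone once activated. Farnesylated human GBP1 with GDP·AlFx is one: it coats brain polar lipid but mostly makes free polymers beside Folch, although labs' results differ and each should image its own material. My annexin stays soluble at every calcium level, so extra protein in the pellet got there on vesicles. I'll keep Folch and plot the corrected fractions as binding.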